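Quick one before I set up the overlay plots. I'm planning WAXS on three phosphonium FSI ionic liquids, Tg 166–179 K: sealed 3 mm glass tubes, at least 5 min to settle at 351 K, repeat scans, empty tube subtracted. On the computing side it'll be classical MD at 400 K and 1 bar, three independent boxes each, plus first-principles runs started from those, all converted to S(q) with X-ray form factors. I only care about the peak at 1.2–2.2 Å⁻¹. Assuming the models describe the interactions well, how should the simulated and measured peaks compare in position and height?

The detail that stands out is that you measure at 351 K and simulate at 400 K. Ionic liquids expand by roughly 0.06% per kelvin, so those 49 K mean about 3% in volume and 1% in neighbour spacing. Your peak mostly reflects contacts between adjacent ions, so it should move down by only about 0.01–0.03 Å⁻¹, against a width of several tenths. Both temperatures are around twice Tg or higher, so you are comparing the same well-relaxed liquid, and the extra thermal disorder will only soften the peak a little.

With the same S(q) normalisation throughout, expect close agreement in both position and height. The simulated peak should sit roughly 1–2% lower in q and be slightly broader and lower, probably by a few percent. The first-principles curves should look similar, though noisier and more coarsely resolved if their boxes are smaller. Go ahead and overlay them directly, with both temperatures in the legend.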